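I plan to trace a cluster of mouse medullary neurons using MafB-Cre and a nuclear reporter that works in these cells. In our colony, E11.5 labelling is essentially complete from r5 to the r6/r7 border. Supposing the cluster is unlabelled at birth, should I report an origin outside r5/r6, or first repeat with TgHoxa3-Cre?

Best answer: Arguing from missing label is risky whenever a tool covers only part of its advertised territory, because descendants of the remainder look like strangers. That happens with TgHoxa3-Cre, which marks r5 and rostral r6 but leaves out caudal r6, producing false negatives in the medulla.

The error needs an uncovered stretch, though, and your embryos have none. MafB-Cre covers all of r6, and you have that coverage mapped in your own animals. These are the conditions under which a negative is informative.

So score reporter label among the cluster's marker-positive cells and, if it's absent, report that this supports another origin. Skip the repeat, since TgHoxa3-Cre would test only part of the same ground.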